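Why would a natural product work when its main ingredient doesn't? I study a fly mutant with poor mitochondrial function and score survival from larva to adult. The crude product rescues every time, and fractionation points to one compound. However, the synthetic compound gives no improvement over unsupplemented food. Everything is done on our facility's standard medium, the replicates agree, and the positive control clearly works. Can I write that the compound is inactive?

Repeat the comparison with and without the medium's preservative, in both mutants and healthy flies. Check the recipe, including any agar under the food, for nipagin, also sold as Tegosept or methylparaben. It can harm mitochondria, and together with a slightly toxic synthetic preparation it may hide the entire rescue. That would happen consistently across replicates, and the crude product could still work.

Give each medium three treatments: nothing, the compound and the crude product. Keep dose and delivery the same. Start with at least five fresh plates of 25 first-instar larvae per condition, and note microbial growth.

Then calculate, with plates as replicates for the uncertainty:

Masking = (compound survival − unsupplemented survival) without nipagin − (compound survival − unsupplemented survival) with nipagin.

The unsupplemented, nipagin-free group is essential because it distinguishes rescue from relief of toxicity. The healthy flies reveal whether your preparation does harm.

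This effect is known from just one mutant, so yours may differ. If the compound still fails, or no additive plausibly affects mitochondria, look at purity, dose, uptake and combinations.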